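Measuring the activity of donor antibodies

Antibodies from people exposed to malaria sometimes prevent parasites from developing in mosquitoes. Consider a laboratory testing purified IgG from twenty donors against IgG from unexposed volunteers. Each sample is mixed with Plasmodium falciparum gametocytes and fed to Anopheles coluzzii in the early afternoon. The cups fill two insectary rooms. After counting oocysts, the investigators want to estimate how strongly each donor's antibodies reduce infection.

A fair comparison requires equal lighting. Mosquitoes held dark from a few hours before feeding until the following morning develop higher oocyst prevalence and intensity than normally lit ones. This happens at the same feeding hour and with similar meal sizes, so synchronising feeds and selecting engorged females cannot be trusted to remove it. Donor samples in a brighter room may show blocking that does not exist.

First, apply one schedule to every cup. Provide three hours of darkness before the meal, cover with foil during it, and use an opaque container for about 18 hours afterwards. Then resume the 12:12 cycle.

Second, distribute donor and control cups across both rooms in identical enclosures, checking the temperature and humidity inside. If room and lighting coincide, expect more infection in the darker room, but accept that their effects are inseparable.

Third, measure the local effect. Divide a mosquito cohort and culture between dark and lit cups in one incubator. Repeat this over several feeds, and compare meal sizes in a subsample.

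Fourth, fit a binomial model for infection status and a negative binomial model for counts, with zero inflation if necessary. Enter treatment and lighting as fixed effects, and feed and cup as random effects. Inspect each feed individually too.

Finally, calculate efficacy as 100 × (1 − treated/control) among groups with the same lighting. Do so for both outcomes, because prevalence levels off as intensity climbs. Report control values alongside, looking for at least 50% prevalence and at least five oocysts per midgut. Some feeds will fall short even with careful handling.

This guidance rests on one laboratory, colony and parasite strain. Neither the mechanism nor the most important part of the dark period is known. For morning feeds, days of darkness or other species, expect the same direction provisionally and verify it with the split comparison.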